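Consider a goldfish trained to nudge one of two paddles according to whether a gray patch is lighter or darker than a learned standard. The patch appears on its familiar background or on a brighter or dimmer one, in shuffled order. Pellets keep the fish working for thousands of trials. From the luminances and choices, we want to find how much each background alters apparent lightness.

Choices reflect both perception and a criterion that food can move. Let x be luminance relative to the standard. On background c, the fish senses x − P_c with Gaussian noise S_c and applies a shared criterion D, giving Pr(lighter) = Φ((x − P_c − D)/S_c), with Φ the cumulative normal.

Rewarding around x = 0 favors background-specific criteria of −P_c, which cancel the measured shift. Randomizing ambiguous rewards leaves that pull on the other trials. Rewarding around x = P_c, with stimuli centered there, removes it.

Therefore, fix the familiar background's P_c at zero to identify D, update the joint fit each trial under informative priors, and reward around each estimated P_c.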